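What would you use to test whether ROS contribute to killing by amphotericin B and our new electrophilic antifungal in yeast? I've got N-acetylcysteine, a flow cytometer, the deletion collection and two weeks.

I'd test whether removing oxygen or changing antioxidant enzymes alters killing, measured by colony counts. NAC rescue could mislead you, because its thiol may simply quench your electrophile.

- In week one, find doses giving about 90% killing in two to four hours. Compare wild type with sod1, sod2, tsa1 and ctt1 deletions in three independent cultures, using peroxide and paraquat as controls. Sensitivity in yap1 or glutathione mutants says less, since they also handle electrophiles poorly.
- Alongside, stain with dihydroethidium, about 5 µg/mL, at 15, 30 and 60 minutes. Exclude dead cells with a compatible viability dye, since they can stain brightly, and include unstained, treated cells for autofluorescence.
- In week two, repeat the killing in nitrogen-flushed medium in sealed tubes. Use aerobically grown cells and short exposures, because anaerobic growth changes sterols and therefore amphotericin susceptibility. If oxygen removal is impractical, use rho-zero cells, though their increased drug efflux complicates things.

An early ROS signal, hypersensitive mutants and protection without oxygen together make a good case, and rescue by SOD or catalase overexpression would strengthen it. Staining without any change in survival suggests ROS are incidental.

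If you do use NAC, try 5 to 10 mM, adjusted to the medium's pH, and first check by LC-MS whether it consumes your compound.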